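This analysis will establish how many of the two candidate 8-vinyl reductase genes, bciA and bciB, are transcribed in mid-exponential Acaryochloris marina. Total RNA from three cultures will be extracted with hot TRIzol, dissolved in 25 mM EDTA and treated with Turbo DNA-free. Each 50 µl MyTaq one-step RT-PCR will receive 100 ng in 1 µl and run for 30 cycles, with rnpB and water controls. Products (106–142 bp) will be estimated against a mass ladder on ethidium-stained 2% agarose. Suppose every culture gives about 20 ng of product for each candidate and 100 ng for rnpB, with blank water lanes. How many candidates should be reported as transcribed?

A fragment of chromosomal DNA carried through hot TRIzol ends up dissolved with the RNA in 25 mM EDTA. It next meets Turbo DNase, which needs magnesium and calcium. The reaction buffer supplies roughly 10 mM divalent ions or less, so unless the sample is diluted severalfold, EDTA binds essentially all of them and the DNA passes through the incubation largely intact.

On transfer of 1 µl into 50 µl, EDTA falls to at most 0.5 mM, leaving enough magnesium for polymerase. The surviving DNA now amplifies normally and, with no introns, yields the same product as cDNA. Water lanes stay blank, while rnpB gives a band from either template.

Very little DNA is needed. Twenty nanograms of a 120 bp product is about 1.5 × 10^11 molecules, which 30 reasonably efficient cycles can produce from roughly a few thousand copies. At about 9 fg per genome, that is tens of picograms, or a few hundredths of a percent of the input. Undigested TRIzol preparations can easily exceed this. The stronger rnpB band offers no reassurance, since abundant rnpB RNA could sit above a DNA background that explains both similar candidate bands.

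No number can be reported from these data: both genes may be transcribed, but the same gel could arise with one or neither. The RNA should be cleaned up or reprecipitated into water, digested again, and tested with each primer pair with and without reverse transcriptase. Only candidates whose bands depend on reverse transcription should be counted.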